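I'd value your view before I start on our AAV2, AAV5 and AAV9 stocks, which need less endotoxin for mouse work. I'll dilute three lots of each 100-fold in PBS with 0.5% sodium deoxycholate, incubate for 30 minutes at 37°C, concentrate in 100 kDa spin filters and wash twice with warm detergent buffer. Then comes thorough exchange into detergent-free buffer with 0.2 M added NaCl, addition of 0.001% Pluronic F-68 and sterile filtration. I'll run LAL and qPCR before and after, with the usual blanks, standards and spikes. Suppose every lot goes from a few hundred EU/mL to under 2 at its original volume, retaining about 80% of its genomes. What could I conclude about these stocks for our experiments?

Going from a few hundred EU/mL to under 2 is a reduction of roughly a hundredfold or more. You're comparing at the original volume, so dilution can't explain it, and acceptable spike recovery would argue against leftover detergent inhibiting the LAL. The chemistry fits too: deoxycholate breaks endotoxin aggregates into pieces that pass a 100 kDa membrane, while the much larger capsids stay behind.

Since qPCR counts genomes, I'd ask whether warm detergent could leave you with particles that still count but no longer transduce. For that, it would have to unfold or open the capsid. But AAV has no lipid envelope, and its protein shell holds together to roughly 65–70°C for AAV2, and higher for AAV9 and AAV5. About 0.5% deoxycholate at 37°C is also a routine way to lyse producer cells when harvesting active vector. Your half hour plus two washes is comparable treatment, so I wouldn't expect a meaningful loss of potency. The added salt and Pluronic then help limit aggregation and sticking to plastic.

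For dosing, a 50 µL injection would carry under 0.1 EU, which is within the usual 5 EU/kg systemic benchmark for a 20 g mouse.

You could conclude that the cleanup works reproducibly for all three serotypes, removing about 99% or more of the endotoxin at a cost of about 20% of the vector. Use the stocks for your mouse work, dosing from the post-cleanup titres.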